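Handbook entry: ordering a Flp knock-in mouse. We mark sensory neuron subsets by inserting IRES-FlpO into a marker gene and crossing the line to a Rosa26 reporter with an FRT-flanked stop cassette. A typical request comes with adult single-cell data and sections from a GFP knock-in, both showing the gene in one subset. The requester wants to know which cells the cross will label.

Adult GFP reflects recent transcription, whereas Flp, like Cre, leaves a permanent, inherited mark. Thus Tnfrsf17 (BCMA), confined to antibody-secreting cells in adults, drives whole-body Cre labeling, apparently through brief transcription in 4- to 8-cell embryos.

1. Inspect expression separately at each stage from oocyte through early post-implantation, because adult GFP cannot reveal a pulse.
2. If transcripts appear, consider adult induction, because early recombination can label every organ.
3. Compare the first litter's tissues with Flp-negative reporter littermates, because transcripts alone do not prove recombination.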